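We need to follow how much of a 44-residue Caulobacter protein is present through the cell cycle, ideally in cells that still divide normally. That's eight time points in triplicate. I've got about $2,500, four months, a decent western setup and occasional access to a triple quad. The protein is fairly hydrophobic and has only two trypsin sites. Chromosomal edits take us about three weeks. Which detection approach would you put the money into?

I'd put it into a small tag at the native locus and quantitative westerns. Two trypsin sites give at most three fully cleaved peptides, possibly none usable, and a hydrophobic 44-mer is a risky antigen.

1. Build N-terminal and C-terminal FLAG strains in parallel in synchronizable NA1000, keeping the native promoter and ribosome binding site. Make 3xFLAG versions alongside in case the signal is weak. Allow about $600.
2. Compare growth, cell length and division timing with the parent, and check any known deletion phenotype. Tags can alter turnover, especially by masking a C-terminal ClpXP signal, so look for matching profiles from both ends.
3. Allow $1,100 for antibodies and blotting. Use 16% Tricine gels, 0.2 µm PVDF and a short transfer, and compare heating at 37 °C with boiling, which can aggregate hydrophobic proteins.
4. Run three independent synchronies in M2G at 30 °C, sampling every 20 minutes from 0 to 140. Put each series on one gel with a dilution series, normalize to total protein, and probe CtrA to confirm synchrony.

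Hold the remaining $800 until week six. If the tags disturb division or disagree, test trypsin and chymotrypsin digests of untagged membranes on the triple quad, and buy a heavy peptide standard only once you see a convincing signal.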